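An X-ray microbeam needs a fair amount of zinc to get a usable spectrum from a leaf. So even the "background" points may be enriched, and their agreement with hotspots says little about how zinc is bound in dilute tissue. That may be why bulk leaf looks different, though grinding could contribute.

My other reading was on locating DNA-bound proteins with antibodies. Sites near gene starts can be missed, perhaps through obstruction by the transcription machinery, and another antibody survey mostly misses them again. Both times, more of the same kind of evidence preserves the error. Now for my own job.

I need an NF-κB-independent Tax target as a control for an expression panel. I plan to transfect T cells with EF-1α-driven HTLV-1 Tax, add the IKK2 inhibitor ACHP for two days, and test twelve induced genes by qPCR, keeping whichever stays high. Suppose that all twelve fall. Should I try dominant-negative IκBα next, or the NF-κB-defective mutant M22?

Either would be my extra beam position or second antibody survey, since each shuts down the same pathway and carries the same consequences. The consequence that matters is peculiar to Tax: in T cells, its stability can rely on NF-κB activity. Drug, repressor and mutant can all leave less protein, despite this promoter and nearly normal mRNA. Independent targets could sink with the rest, and I'd discard the very gene I want.

Other groups' results are mixed, so my next move is a quantitative Tax blot from the same cultures and time as the RNA. If Tax is down, I'll step down the wild-type plasmid in untreated cells, topping up with empty vector, and plot each gene against measured Tax. Genes whose inhibited values sit on their curves remain candidates, provided the expected induction is clearly above baseline. I'll then run a short ACHP time course, and keep those whose nascent RNA holds up while NF-κB is blocked but Tax has yet to decline.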